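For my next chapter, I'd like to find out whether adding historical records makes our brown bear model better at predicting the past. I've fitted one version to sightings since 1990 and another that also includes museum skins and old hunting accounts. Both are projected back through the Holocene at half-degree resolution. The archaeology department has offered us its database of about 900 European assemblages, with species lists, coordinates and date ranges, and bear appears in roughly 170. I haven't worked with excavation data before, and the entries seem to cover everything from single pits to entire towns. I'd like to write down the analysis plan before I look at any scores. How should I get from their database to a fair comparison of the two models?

I'd score both models on the same assemblages and ask which better predicts bear once sampling effort is accounted for. Bear bones are rare, so their absence from a small assemblage means very little.

1. Ask the archaeologists for total identified specimens (NISP), site type, recovery method and which bear bones were found. If counts are unavailable, use the number of other taxa listed as your effort measure.

2. Make the unit one site in one period, merging contemporary pits and splitting towns by phase. Remove anything also used in training.

3. Put all dates in calendar years BP. Drop ranges wider than about 1,000 years, and average suitability over the time slices each remaining range spans.

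4. Define presence as evidence of a local bear. Set aside records consisting only of claws, foot bones or pierced teeth, which travelled as pelts and ornaments, and likely captives in Roman or medieval towns.

5. Use assemblages that could have revealed bear as non-detections. At least 100 identified mammal bones, including some wild game, is a reasonable starting filter. Apply it to bear sites too, and count what survives before fixing the rule.

6. Give both models the same predictors, algorithm and tuning procedure. Also try the historical version subsampled to the modern sample size, to separate broader coverage from simply having more records.

7. Make the paired difference in AUC your main result, with a 95% interval from about 2,000 bootstrap resamples of spatial blocks, perhaps 200 km wide. Check it with a logistic regression of bear detection on log effort and site type, seeing which model's suitability most improves prediction in held-out blocks.

8. Specify sensitivity checks now: effort limits rising from none to strict, tighter dating limits, no towns, and separate early, middle and late Holocene scores. At each effort limit, report the counts with and without bear and whether the same model wins.

Write down that improvement means an interval above zero with the regression agreeing. Expect modest AUCs from both, because many sites without bear bones had bears nearby. Filtering may even lower them: if species-poor sites lie mostly in areas predicted unsuitable, dropping them removes the easiest absences. That may not hold for your sites, so plan to compare suitability at kept and dropped ones, separately for those with and without bear.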